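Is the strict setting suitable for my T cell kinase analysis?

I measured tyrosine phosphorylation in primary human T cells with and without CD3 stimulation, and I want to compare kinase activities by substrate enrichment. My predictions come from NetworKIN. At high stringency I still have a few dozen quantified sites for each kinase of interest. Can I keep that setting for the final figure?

Your predictions come from NetworKIN, and its tyrosine substrate sets become more distinct with stricter filtering, so keep the setting. Strict cutoffs cause trouble when they preferentially retain sites common to many kinases, as happens with GPS 5.0 tyrosine models, which you aren't using.

NetworKIN's usual cost is losing phosphotyrosines, and you have enough left. Run the enrichment as planned. Close paralogs may still resemble each other, so give a pair one label in the figure if shared sites divided by total distinct sites reaches about 0.5.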